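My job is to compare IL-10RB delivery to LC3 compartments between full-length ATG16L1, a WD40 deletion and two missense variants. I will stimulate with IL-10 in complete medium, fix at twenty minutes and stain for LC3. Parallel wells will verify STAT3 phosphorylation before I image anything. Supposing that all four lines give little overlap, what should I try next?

Most people would blame dead cytokine, but the STAT3 check will have excluded that before I reach the microscope.

What bothers me is judging one step by an amount that later steps also control. Anything cleared quickly will be sparse, even with a healthy supply. Immunologists meet a related problem when a drug that prevents shedding of the receptor CD16a leaves less of it on cells in tumours, probably because synthesis and internalisation shift as well.

My amount is the overlap, and my clearance is onward trafficking and degradation. IL-10RB probably meets LC3 only briefly, so ligand alone would understate delivery, and I might dismiss a real role for the WD40 domain.

I will therefore try bafilomycin A1, starting at 75 nM for two hours, then add about 50 ng/ml IL-10 with the drug for thirty minutes. Its ability to block WD40-dependent lipidation elsewhere is no reason to avoid it, because this overlap emerges under treatment and still depends on the domain. I will include a drug-only sample, since ordinary autophagosomes also accumulate, and separate the two controls before interpreting either variant.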